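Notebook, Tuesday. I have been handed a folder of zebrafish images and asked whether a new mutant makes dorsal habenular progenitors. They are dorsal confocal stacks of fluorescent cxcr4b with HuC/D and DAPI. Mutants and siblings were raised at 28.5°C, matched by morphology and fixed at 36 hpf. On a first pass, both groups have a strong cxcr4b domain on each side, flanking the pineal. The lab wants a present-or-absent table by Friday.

Can I take these paired domains at face value? The time to doubt them is around 28 hpf, when habenular expression has scarcely begun and cxcr4b in pineal projection neurons produces a convincing pair of patches. A mutant can keep that pair without ever making habenular progenitors.

These embryos were fixed at 36 hpf, though. Habenular expression is well established by then, and the domains lie outside the pineal, where the habenulae belong. The straightforward reading holds, and I can score the stacks I have.

My order of work is as follows.

1. I will hide the genotypes and shuffle the files, setting aside any stack that is damaged or does not cover both sides.
2. I will go through each stack, orienting myself by the anatomy in the DAPI and HuC/D channels, and mark cxcr4b as present or absent in the left habenula and then the right.
3. If an embryo is blank, I will look at its retina, where that is in view, to judge whether the probe worked. Technical failures will be listed as unscorable.
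4. I will restore the labels and check that the siblings are essentially all positive, as the first pass suggests.
5. I will tabulate bilateral, left-only, right-only and absent expression for each genotype, giving the number of embryos and showing representative images at identical display settings.

If blind scoring agrees with my first impression, I will report that cxcr4b-positive dorsal habenular progenitors form in this mutant. I will word that as presence, since a yes-or-no score does not establish normal cell numbers. Whether the cells later become neurons is a separate question, as is the state of the ventral habenula, and I have been asked about neither.

There is no reason to set up new crosses for this table. I will rename the files this afternoon and begin scoring tomorrow.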